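In optical trap assays, repeated one-way stalls from a single placement do not show that a bead carries only one active motor type, even when it has a fluid lipid coat. Lipid-coated 500-nm beads with rat brain or Dictyostelium motors usually pull in one direction throughout a placement, yet many pull the opposite way after being released and returned to the same microtubule.

Retest a bead before assigning its motors:

1. Record its stall direction on a polarity-labeled microtubule.
2. Lift it clear of the microtubule and coverslip.
3. Switch the trap off briefly, then recapture the same bead.
4. Return it to the same microtubule after a few seconds and record again.

Expect one retest to reveal the opposite activity in about half of beads with brain motors and a quarter with Dictyostelium motors. A bead that does not reverse may still carry both types. For stronger evidence of absence, first try more placements, counting placements rather than stalls as trials, although their independence is untested.

One possible explanation is that only motors in a small contact patch reach the microtubule, and release lets the bead rotate to present others. Alternatively, the first team to engage may exclude its opponent until lifting resets the contest. Retesting works either way. With soluble motors in the chamber, however, beads might also gain or lose motors between placements, so use washed beads to ask whether both types were present from the start.

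To check a different system, compare reversals in a few dozen retested beads with those in beads left in place for the same total time. If retesting adds none, try a non-locking inhibitor of the observed motor before calling its opponent absent.

With brain motors, inhibiting dynein with 20 μM ciliobrevin D for 5 min on ice makes motion almost entirely plus-directed while preserving the motile fraction relative to DMSO controls. Avoid kinesin tail peptide for the converse test, because it locks beads to the microtubule instead of exposing dynein.

Reversal on retesting is established for 500-nm latex beads coated with 95% phosphatidylcholine and 5% phosphatidic acid, using ATP releasate as the motor source. It is untested for other coatings, purified motors and native one-way cargoes, so treat their motor content as unresolved after one placement. Early phagosomes already alternate direction within a placement, and with Dictyostelium motors, 900-nm beads do so more often than 500-nm beads.

By default, use single placements to measure direction frequencies across a population, and lift, release and retest before judging which motors an individual bead carries.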